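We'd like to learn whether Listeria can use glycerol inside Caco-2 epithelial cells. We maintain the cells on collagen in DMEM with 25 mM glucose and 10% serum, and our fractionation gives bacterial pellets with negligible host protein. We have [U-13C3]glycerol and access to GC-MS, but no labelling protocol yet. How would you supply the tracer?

Most people would worry first about host protein contaminating the pellet, but your fractionation takes care of that.

I'd think about the fact that you can't feed these bacteria directly. Anything you add is first accepted or refused by the surrounding cell, and what a cell accepts can depend on what else it has to eat. When an abundant fuel keeps a tracer out, the bacteria look incapable of using something they were never offered.

Your maintenance medium is rich in glucose. Simply adding glycerol to it could therefore give flourishing monolayers, unlabelled bacteria, and the mistaken conclusion that Listeria can't use glycerol in epithelium.

In J774A.1 macrophages, a mere 2.5 mM glucose can eliminate labelling from glycerol in both host and bacteria, probably by inhibiting host uptake. The evidence is narrow, so for Caco-2 this is a suspicion that needs a pilot.

Borrow the macrophage procedure. Grow the cells normally, wash at infection, and give glucose-free medium with 20 mM labelled glycerol and 2 mM glutamine for only about six hours, keeping any later changes glucose-free. Alongside, run the same tracer with glucose. Compare viability and bacterial counts, since your cells may tolerate withdrawal differently, and analyse host and bacterial protein separately. If both conditions label well, you can keep the glucose. If neither labels even the host, delivery remains unproven. If label appears only without glucose, adopt the brief withdrawal.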